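When does a negative result mean that nothing is there? Consider a kidney stone, crushed briefly by hand and cultured. It may grow nothing although a bead-beaten portion yields colonies, probably because the microbes remain enclosed in the larger chips.

Or consider worms whose development stalls for want of a lipid. Adding the free fatty acid to their food may do nothing, suggesting that it is irrelevant. Yet its methyl ester helps, possibly by passing through membranes more easily. Each test seems to depend on a crossing that it never measures.

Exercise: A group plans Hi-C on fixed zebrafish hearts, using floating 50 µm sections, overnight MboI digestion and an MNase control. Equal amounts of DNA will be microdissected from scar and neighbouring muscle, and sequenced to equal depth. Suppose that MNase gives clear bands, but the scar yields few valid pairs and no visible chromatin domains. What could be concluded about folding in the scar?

Solution: The signal requires a reagent to pass through two different matrices, and the tighter one can appear to lack what it merely conceals. Fixed scar may enclose nuclei as stone encloses microbes. MNase, like the ester, may get through where its counterpart cannot. Sparse contacts could then be misread as lost domains, so nothing about folding follows yet.

Homogenizing would mix the regions, so the appropriate change is thinner sections. Mouse liver must be cut at about 10 µm for MboI, although MNase digests it well at 50 µm. Diffusion is only a proposed explanation, and the limit in heart needs checking. Begin with 1% paraformaldehyde for 4 h at 17°C, which keeps 8–10 µm liver intact through 1 h in 1.2% SDS at 65°C. Digest 10, 25 and 50 µm heart sections with MboI, and compare maps only at a thickness where scar and muscle both give a well-shortened smear.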